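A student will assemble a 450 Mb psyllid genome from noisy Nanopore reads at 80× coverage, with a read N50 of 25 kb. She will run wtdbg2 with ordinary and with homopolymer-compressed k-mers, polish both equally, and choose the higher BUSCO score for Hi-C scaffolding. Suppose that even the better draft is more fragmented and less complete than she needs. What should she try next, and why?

Model answer: The usual suspect is too few or too short reads, but 80× at this length should be ample for a good draft.

More telling is that she reduces the products of two different procedures to a ranking. Choosing the best costs nothing only if its successes include all those of its rival. Where failures fall in different places, part of what the winner lacks is already in the rejected result.

Her two seed types probably find different overlaps among the same reads. She might therefore blame the library, and pay for more sequencing, to obtain genes and joins that she has already assembled.

In aphid data, ordinary and compressed wtdbg2 runs can recover different genes and break at different sites, so that a merge exceeds both. For a psyllid this is a suspicion to test. She should list the BUSCO identifiers complete only in the rejected draft, and align the drafts to see whether either crosses the other's breaks. If the rejected one adds nothing, she should try another assembler, such as Flye.

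Otherwise she should combine the unpolished drafts in quickmerge, with the more complete as query, `-ml 10000`, and `-l` near the other's N50. Since false joins also raise N50, she should keep the merge only if completeness improves too, at the same polishing stage, with little extra duplication and a size near 450 Mb.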